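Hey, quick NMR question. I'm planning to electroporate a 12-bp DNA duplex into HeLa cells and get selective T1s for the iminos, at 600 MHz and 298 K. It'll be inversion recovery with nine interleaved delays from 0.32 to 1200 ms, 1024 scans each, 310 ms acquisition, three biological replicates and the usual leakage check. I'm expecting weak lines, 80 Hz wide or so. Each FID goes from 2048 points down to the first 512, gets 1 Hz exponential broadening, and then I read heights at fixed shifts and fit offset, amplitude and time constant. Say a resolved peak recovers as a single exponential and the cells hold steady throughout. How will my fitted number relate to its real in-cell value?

Let's start with what we throw away, since truncating a weak signal could conceivably distort the heights. Keeping 512 of 2048 points leaves about 78 ms of the FID. An 80 Hz line decays with a time constant of 1/(π × 80), or about 4 ms, so we keep nearly twenty time constants. The line would have to be around 10 Hz or narrower before we clipped it noticeably. We're discarding noise, and adding 1 Hz to an 80 Hz line changes its height by only about 1%.

More fundamentally, truncation, apodization and Fourier transformation are all linear. If we treat every delay identically, a resolved peak's height is multiplied by the same factor throughout, and that factor goes into the amplitude and offset, leaving the time constant alone.

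Could noise bias us near the null? It would if we used magnitude spectra or picked the tallest nearby point. But signed heights at fixed shifts, with common phasing and a flat baseline, have noise that averages to zero. A nonlinear fit can still skew when the data barely define the curve, but our delays bracket the tens to low hundreds of milliseconds we'd roughly expect for iminos, so scatter should outweigh that skew. The free offset and amplitude also absorb imperfect inversion.

So, with steady cells and a clean leakage check, we should recover the real in-cell selective T1 within the fit uncertainty, with no appreciable systematic shift from processing. That value includes exchange with water as well as magnetic relaxation, as any selective imino T1 does. If we want better precision, we can apply a few tens of hertz of broadening to every delay, provided the peak stays resolved.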